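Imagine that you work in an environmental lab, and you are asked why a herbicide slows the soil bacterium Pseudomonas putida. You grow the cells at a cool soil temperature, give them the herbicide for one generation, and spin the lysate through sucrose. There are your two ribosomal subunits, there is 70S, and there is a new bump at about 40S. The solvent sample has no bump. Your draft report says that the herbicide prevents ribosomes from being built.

Before you send that report, ask what a drug with a completely different target would have done. Most of you will say that it would leave the trace alone. Yet E. coli kept in vancomycin for a generation at 15°C can show a bump just there, and vancomycin attacks the wall. Lysis might explain it. The evidence is slim, and we cannot assume it carries over to your organism, so you will have to look.

Start by measuring generation time and minimum inhibitory concentrations at your soil temperature. Then set up four flasks containing solvent, herbicide, a wall inhibitor and a translation inhibitor, choosing antibiotics that work on your strain.

Your biggest question is when the bump arrives. Put carbon-14 uridine in with each treatment, and sample every flask at roughly 1%, 15% and 100% of a generation. Read both radioactivity and A260. Stalled construction should trap new RNA almost immediately, whereas a latecomer could be wreckage. Watch turbidity and RNA leakage as well. If cells burst, or the wall control grows a bump, rely on the earlier samples.

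Next, what is it made of? Absolute amounts of 16S and 23S tell you which subunit you have. Primer extension gives you immature 5′ ends over total, which you compare with the same solvent fraction, since healthy free subunits contain unprocessed RNA too. Do mass spectrometry against nitrogen-15 ribosomes, and look for assembly factors. Missing proteins won't settle it, because they might have fallen off.

Then, can it grow up? Wash away the herbicide and add a thousandfold excess of unlabeled uridine. Productive precursors carry their counts into mature ribosomes, though in the cold you may wait hours. Chase the solvent flask too, since leftover label keeps trickling in.

Finally, cells short of ribosomal proteins also make odd particles. Call the effect direct only if bulk translation, cell-free translation and ribosomal protein synthesis all survive above the inhibitory concentration.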